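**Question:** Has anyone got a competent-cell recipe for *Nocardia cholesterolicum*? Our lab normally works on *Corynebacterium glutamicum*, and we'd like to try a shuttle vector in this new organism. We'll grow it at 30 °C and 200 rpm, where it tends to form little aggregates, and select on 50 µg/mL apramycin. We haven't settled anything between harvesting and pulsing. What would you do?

**Best answer:** You're bringing habits from one organism to another that aggregates easily. Those habits include choices so routine that nobody thinks of them as variables. If one of them turns a suspension into clusters, a procedure meant to act on every cell will probably act properly only on the exposed ones.

The habit in question is reaching for the ice bucket. With your *Nocardia*, chilled washes can bring on severe clumping, which probably hides cells from the vector and makes the pulse uneven. You'd see hardly any colonies and might decide that the vector doesn't replicate.

This species tends to stay better dispersed, and to give many more transformants, when washed at room temperature. That's a practical observation with limited support, so let your own suspensions guide you.

Spin down 100 mL at an OD600 near 1.2 (2,400 × g, 10 minutes, 15 °C), with no chilling beforehand. Leave your wash solutions on the bench, and use deionized water three times, followed by 10% glycerol once. Check for stubborn clumps whenever you resuspend. Only when the cells are in their final 0.75 mL of 10% glycerol should they go on ice, with 40 µL portions pulsed immediately.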